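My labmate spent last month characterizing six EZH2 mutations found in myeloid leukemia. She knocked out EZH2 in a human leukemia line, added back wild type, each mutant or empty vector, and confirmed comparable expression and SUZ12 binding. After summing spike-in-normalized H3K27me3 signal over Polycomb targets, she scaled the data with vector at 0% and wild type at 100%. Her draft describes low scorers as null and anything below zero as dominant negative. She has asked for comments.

The sample defining 0% is the only one with no EZH2 protein in its PRC2. Such cells can build up EZH1, which falls back on rescue with active or inactive EZH2. All six mutants express and assemble, so they probably lack a compensating background that is nevertheless being subtracted from them.

This puts both labels in doubt. If vector lay a fifth of the way from inactive enzyme to wild type, a mutant with 20% activity would look null, and an ordinary inactive mutant would score −25%.

She should repeat the panel with a catalytically dead rescue such as Y731F, checking isoform numbering, matched expression and assembly. Each replicate should then be scored as 100 × (mutant − dead)/(wild type − dead), with vector shown as its own bar. That bar and an EZH1 blot of every arm will show whether the concern applies here, since the offset has no established general size and EZH1 is not its proven cause.

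Severely defective mutants will probably remain defective. Even a corrected zero would not prove a broken active site, because lost nucleosome contacts can look the same.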